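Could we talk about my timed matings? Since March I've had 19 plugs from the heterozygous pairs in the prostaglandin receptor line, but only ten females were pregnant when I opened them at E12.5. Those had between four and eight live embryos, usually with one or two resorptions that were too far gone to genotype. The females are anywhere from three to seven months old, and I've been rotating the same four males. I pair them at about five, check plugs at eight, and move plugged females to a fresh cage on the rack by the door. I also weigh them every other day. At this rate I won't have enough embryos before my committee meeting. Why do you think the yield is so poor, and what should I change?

My first suspect is one poorly fertile male, followed by disturbance after mating and the older females. Ten pregnancies from 19 plugs is only modestly low for inbred mice, though, and one or two resorptions per litter is common.

- Tally pregnancies by male, since one who plugs without siring could explain half your failures. Replace any with repeated blanks, and house studs singly.
- If failures are spread evenly, suspect early loss from disturbance. Move plugged females away from the door, with familiar nesting material and a female companion, and avoid unfamiliar males' scent. Weigh only at plugging, E7.5 and E10.5.
- If failures cluster in the oldest females, switch to ones aged two to four months.
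- If those changes don't help, cross the same males to wild-type and heterozygous females. Prostaglandin signaling affects ovulation and implantation, although fertility problems mostly appear in null mothers.

Check your live embryos' genotypes too. Roughly a quarter nulls argues against the resorptions being lost mutants, while a clear shortage would justify collecting at E9.5 or E10.5.

With your deadline, make the husbandry changes together and set up more females now, choosing those in proestrus or estrus. Budget on your current three embryos per plug, or about four plugs for every three nulls. Females gaining under about 1.5 g by E10.5 are probably empty, so recheck at E12.5 and re-pair them instead of opening them.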